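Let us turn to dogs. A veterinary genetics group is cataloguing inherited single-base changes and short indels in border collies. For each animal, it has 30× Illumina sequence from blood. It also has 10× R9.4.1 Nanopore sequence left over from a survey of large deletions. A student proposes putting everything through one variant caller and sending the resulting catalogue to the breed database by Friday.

That Friday catalogue would probably contain false indels and miss real ones, especially in repeats, while appearing better supported because it used more reads. Thirty accurate reads usually settle a genotype. Add ten that disagree about the length of a homopolymer, and the caller becomes less reliable, even if it was trained on such mixtures. In human data, expect something like a threefold rise in error.

So the student should start with Illumina only. Combining earns its place when short reads fall below about 15×, or when Nanopore approaches 30× and the interest lies in SNPs or duplicated regions.

Now, those are human rules of thumb, and even there laboratories disagree. How would you check them in dogs? Find an animal with independently established genotypes that was not used in training. Match your depths, then call each platform separately and both together. Score SNPs and indels apart, taking one minus F1 as the error. Divide the combined error by that of the better single platform. Only a ratio below one justifies using both.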